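A band on a toeprinting gel marks where a ribosome sits stalled on its message. Some real obstacles leave no band, probably because the ribosome falls off instead of waiting to be seen. The method needs it both to stop and to stay.

Fungal geneticists meet something similar when they count cell fusions by the colonies that result. Certain mutants fuse normally but score poorly, probably because the fused cells then stop growing. In each assay, an event is recorded only if a second event follows.

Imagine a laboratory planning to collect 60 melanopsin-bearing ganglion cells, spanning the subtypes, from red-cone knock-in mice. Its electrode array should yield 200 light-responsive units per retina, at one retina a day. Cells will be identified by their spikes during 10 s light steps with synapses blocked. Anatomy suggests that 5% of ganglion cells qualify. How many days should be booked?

The arithmetic assumes that sensing light guarantees firing, much as the others assume staying or growing. Weak melanopsin currents probably need synaptic help to affect spikes. Blockade can therefore miss cells, sometimes about two thirds, stretching six days to eighteen and probably still delivering mostly the sensitive M1 subtype.

Experience varies between laboratories, so schedule a pilot comparing two classifiers. Before the drugs, alternate two spectra that look identical to cones and both saturate rods, but differ for melanopsin. Give ten 10 s steps of each, with 80 s of darkness between, which adds half an hour. Require extra late firing to the melanopsin-rich light without a matching gain at onset. Count cells passing either this test or blockade, since overlap can be slight, and divide 60 by that combined daily yield.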